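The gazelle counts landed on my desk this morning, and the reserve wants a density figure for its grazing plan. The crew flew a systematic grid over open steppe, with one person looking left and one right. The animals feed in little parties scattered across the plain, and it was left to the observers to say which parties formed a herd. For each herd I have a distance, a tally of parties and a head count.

My instinct is to fit detection by distance and herd size, but does a herd mean the same thing everywhere? Parties on either side of the track probably become two herds, whereas the same spread seen from afar becomes one. That alone would make small distant herds seem to vanish. The model could fit nicely and still compensate for gazelles that are already in my spreadsheet, even with size included.

Relabelling herds cannot create or destroy animals. So I will make equal-width distance bins and graph total parties and total head count, overall and by year, next to herd numbers and parties per herd. I will bootstrap the lines too, since one huge herd could prop up an outer bin.

Where the totals form a plateau, I will treat that range as a strip of half-width w and divide the animals inside by 2w times the distance flown. A smaller w should give much the same answer. Without a plateau, I do need a detection curve, preferably for parties. Either way, animals could be missed even close in, so I will label the figure a relative index.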